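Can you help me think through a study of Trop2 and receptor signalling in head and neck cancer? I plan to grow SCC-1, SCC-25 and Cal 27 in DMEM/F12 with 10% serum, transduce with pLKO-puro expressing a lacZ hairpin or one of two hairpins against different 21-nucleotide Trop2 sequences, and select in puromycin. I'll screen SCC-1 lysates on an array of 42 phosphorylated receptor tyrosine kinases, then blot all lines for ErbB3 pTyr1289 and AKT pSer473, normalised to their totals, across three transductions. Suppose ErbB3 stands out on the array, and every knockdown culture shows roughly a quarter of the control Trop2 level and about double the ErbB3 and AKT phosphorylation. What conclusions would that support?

The key detail is that two different hairpins agree. Either could silence unintended genes through partial matches, but distinct sequences should have largely different off-targets. Both would have to raise ErbB3 and AKT phosphorylation similarly by coincidence, in three lines, which is unlikely. The lacZ hairpin accounts for transduction and selection.

You could conclude that reducing Trop2 by about 75% roughly doubles ErbB3 and AKT phosphorylation relative to their total levels, so Trop2 restrains this signalling in these lines. Since pTyr1289 recruits PI3K, ErbB3 plausibly drives the AKT increase. Blocking or depleting ErbB3 in the knockdown cells would test that link.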